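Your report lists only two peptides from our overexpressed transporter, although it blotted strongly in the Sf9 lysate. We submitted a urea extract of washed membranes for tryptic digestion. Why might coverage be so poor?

Most likely, little of the transporter reached the digest. Urea strips peripheral proteins from membranes but leaves most integral proteins in the bilayer, so yours probably stayed in the pellet. A strong lysate blot doesn't tell us how much was in the submitted extract.

You can check by blotting equal proportions of lysate, washed membranes, urea extract and residual pellet. Include the first low-speed pellet, since misfolded protein from Sf9 cells often ends up there. Warm samples at 37 °C, because boiling can aggregate transporters.

If it is in the urea pellet and you kept that, you already have an enriched sample. Dissolve it in 5% SDS with 50 mM TEAB and send about 50 µg for reduction, alkylation and S-Trap or SP3 digestion. Digestion in 1% sodium deoxycholate, removed afterwards by acidification and ethyl acetate extraction, is a good alternative.

If the extract does contain plenty, the next suspect is trypsin. Transmembrane helices have few lysines and arginines, so they yield long, hydrophobic peptides that are poorly recovered. An in silico digest will show how many fall in the useful range of about 7 to 30 residues. If there are few, request a parallel chymotrypsin digest. We should also confirm that the urea was diluted to about 1 M before trypsin was added.

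Finally, abundant host proteins may be masking it, since even a minor component can blot strongly. Tag purification in DDM or cutting out the gel band would help. Please send the exact construct sequence so we can check it against the search database, and mention any glycosylation sites, as PNGase F may reveal more peptides.

Two confident, unique peptides generally support identification, so you only need to repeat this if you want broader coverage or particular sites.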